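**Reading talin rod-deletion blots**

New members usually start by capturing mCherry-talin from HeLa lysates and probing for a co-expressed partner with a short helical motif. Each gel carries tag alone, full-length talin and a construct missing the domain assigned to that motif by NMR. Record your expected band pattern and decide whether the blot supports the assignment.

1. Look up the domain's position first. Removing one beside an autoinhibitory contact may expose other binding bundles.
2. Predict a band stronger than wild-type if that applies, talin is mostly closed and further sites are plausible. Those sites can outweigh the missing one, though this expectation rests on little evidence.
3. Measure partner per captured talin in three or more experiments. Compare with tag alone, because wild-type may be largely masked.
4. Follow up a gain before doubting the assignment. Other isolated domains should bind, and mutating the partner's motif should eliminate the gain.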